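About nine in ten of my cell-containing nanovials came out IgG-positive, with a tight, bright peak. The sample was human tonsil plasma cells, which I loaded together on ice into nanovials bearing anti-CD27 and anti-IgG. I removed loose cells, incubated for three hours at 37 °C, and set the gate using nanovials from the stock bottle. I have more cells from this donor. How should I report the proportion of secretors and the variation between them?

Reporting those numbers would probably overstate how many cells secrete IgG and understate how much they differ. Ice slows release without stopping it, so during loading the active cells can coat everyone's nanovials. Stock nanovials never experience that background. Three warm hours may also have saturated the capture sites, producing your tight peak.

Repeat the measurement with the remaining cells. Wash and chill about 250,000, suspend them in 50 µL, and bring unconjugated anti-IgG to 25 µg/mL before introducing any nanovials. This soaks up stray antibody while it is still in solution. Load for an hour on ice with the blocker present. Then give two 1 mL cold rinses on a 20 µm strainer, because leftover blocker would steal genuine signal. Rotate in warm, blocker-free medium for 30 minutes and stain on ice.

Include surface IgM and IgA stains, and gate against nanovials holding those cells. Their 90th percentile is a usable cutoff, though it passes a tenth of them by definition. Evidence for the dose is limited, so load one aliquot unblocked and check that blocking dims the negatives while sparing the bright cells.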